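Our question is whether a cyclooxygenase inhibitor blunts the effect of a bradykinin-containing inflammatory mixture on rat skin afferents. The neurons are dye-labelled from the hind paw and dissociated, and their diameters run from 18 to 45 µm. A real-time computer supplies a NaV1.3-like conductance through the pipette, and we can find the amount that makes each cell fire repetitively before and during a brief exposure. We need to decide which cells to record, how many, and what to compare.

Each measurement arises from a contest between inward current, which promotes another spike, and outward current, which silences the cell. Added sodium conductance eventually tips the balance. Dividing the tipping amount by capacitance gives g*, the cell's distance from repetitive firing.

Suppose a neuron starts at b and mediators move it to e. The signal is Δ = b − e. Since e is similar across sizes, b largely determines Δ. Small neurons are tempting as nociceptors, but their b is barely above e. Larger skin afferents start about twice as high and can give roughly four times the Δ. A drug blocking a fraction f changes the signal by fΔ, so 80% power at the 5% level needs n ≈ 16 × (SD/(fΔ))² per group. At equal scatter, a quarter of the signal costs sixteen times the cells. The procedure follows from this.

1. Select somata above 30 µm that fire transiently and convert with added conductance. Expect some failures from clamp instability, and treat small cells separately.
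2. Fix temperature and channel kinetics, and restore −65 mV in each condition, because mediators depolarise cells.
3. Locate rheobase within 50 pA using two-second steps. Increase conductance, relocating rheobase, until it evokes more than three spikes. Two or three can occur erratically, and ramps test another property.
4. Repeat during exposure, recording e = 0 if no conductance is needed.
5. Compare Δ between inhibitor and vehicle, adjusting for b. The alternative, log(e/b), is undefined at zero.
6. Plan with Δ near 0.15 nS/pF and SD near 0.1, which calls for about 30 cells per group to detect half block.

These planning values are tentative and the size boundary varies with species, so run a vehicle pilot and a mediator-free drift control. Judge both by g*, which can move without clear changes in rheobase or input resistance. None of this shows that small neurons escape inflammation, or that chronic injury behaves similarly.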